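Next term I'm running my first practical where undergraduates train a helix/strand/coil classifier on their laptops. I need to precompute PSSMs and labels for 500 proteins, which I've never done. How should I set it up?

Do the searches and labelling once on a server, and give students one small NumPy file so that they need only Python and scikit-learn.

1. Choose chains from a PISCES list with at most 25% identity, resolution of 2.0 Å or better, and lengths of 50 to 300 residues. Take about 550 to allow for failures, and download their mmCIF files.

2. Install BLAST+, download UniRef50, and run `makeblastdb -in uniref50.fasta -dbtype prot -out uniref50`. Allow about 100 GB of disk. Without a server, Swiss-Prot is much faster but costs some accuracy.

3. For each chain, run `psiblast -query chain.fasta -db uniref50 -num_iterations 2 -inclusion_ethresh 0.001 -save_each_pssm -save_pssm_after_last_round -out_ascii_pssm chain.pssm -out chain.log`. Further rounds recruit distant relatives whose local structure can differ. Time ten first, then run several at once, allowing a few days. Keep the first 20 score columns of each round's profile as raw log-odds, reusing the first profile if there is no second. Drop chains that produce no PSSM.

4. Run mkdssp on the structures. Map H, G and I to helix, E and B to strand, and everything else to coil.

5. Align the DSSP sequence to the query and mask unresolved residues. This is the likeliest place for a silent error, since PDB residue numbers are not sequence positions. Have your script check that the amino acids match at every labelled position.

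6. Split by protein into 350 training, 75 validation and 75 test chains, because splitting by residue leaks overlapping windows. Save sequences, profiles, labels, masks and splits with numpy.savez_compressed.

7. Have students build padded windows of 15 residues from one profile, giving 300 features, which takes roughly 100 MB as float32. Logistic regression and a network with one hidden layer of 64 units should each train within minutes. Stacking both profiles doubles the memory but may help slightly, and raw scores may edge out the customary logistic scaling. Neither gain holds everywhere, so let students check on the validation chains.

Expect roughly 40% accuracy from guessing the commonest class, 60 to 65% from one-hot sequence alone, and 70 to 77% from PSSMs. That comparison makes a good central exercise, as it shows what evolutionary information adds. Before term, run the notebook on a modest laptop, and keep a Colab copy ready for students whose installations fail.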